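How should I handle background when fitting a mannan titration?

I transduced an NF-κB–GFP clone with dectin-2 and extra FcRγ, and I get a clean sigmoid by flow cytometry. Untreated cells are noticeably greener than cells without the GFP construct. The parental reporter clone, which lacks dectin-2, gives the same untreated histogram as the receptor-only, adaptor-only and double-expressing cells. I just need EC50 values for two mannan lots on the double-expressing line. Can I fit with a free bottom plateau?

Yes, that fit is appropriate.

Background needs more investigation when it appears only after a lectin and extra adaptor are combined. In that case, the sensitized receptor is probably detecting glycans in the culture itself, which you would test with about two days in mannose versus galactose. Such cells can also be brighter and have a lower EC50 while carrying less information about dose.

Your parental clone, however, is just as green without any dectin-2, and neither construct adds to it. The baseline therefore belongs to the reporter clone, perhaps through basal promoter activity or its integration site. There is no receptor-dependent excess for a sugar competition to explain.

Gate live single cells consistently and use the same summary statistic for every well. Fit F = bottom + (top − bottom) × cⁿ/(EC50ⁿ + cⁿ), where c is mannan concentration and n is the Hill slope. Include untreated wells to anchor the bottom and saturating doses to anchor the top. Run both lots side by side, repeat on separate days, and report each EC50 with its confidence interval.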